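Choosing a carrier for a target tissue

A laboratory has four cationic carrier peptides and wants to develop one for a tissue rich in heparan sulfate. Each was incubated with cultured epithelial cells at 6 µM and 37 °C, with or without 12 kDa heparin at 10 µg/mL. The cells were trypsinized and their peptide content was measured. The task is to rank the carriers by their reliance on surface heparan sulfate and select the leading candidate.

Before ranking anything, run a heparin dose series for each carrier. When peptide outnumbers the binding sites on long chains, heparin can raise uptake severalfold, probably because cells endocytose large complexes. Ranking by percentage inhibition could therefore put a strongly dependent carrier last.

Divide heparin's concentration in µg/mL by its mass in kDa to obtain micromolar chains. Here that gives 0.83 µM, so the peptide-to-chain ratio, R, is about seven. Estimate each chain's capacity, n, as 55 divided by the peptide's net charge. A charge of +11 gives five, leaving peptide in excess.

Choose doses on both sides of R = n, reaching n/3 or lower for competition, which means at least 44 µg/mL for that peptide. The ratio cannot predict direction, since low doses inhibit some peptides and laboratories report different outcomes.

If uptake rises, look for particles by dynamic light scattering. A boost from aggregates should become inhibition with excess heparin or at 4 °C, and vanish with short fragments. Confirm your chosen carrier's dependence using heparinase-treated cells.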